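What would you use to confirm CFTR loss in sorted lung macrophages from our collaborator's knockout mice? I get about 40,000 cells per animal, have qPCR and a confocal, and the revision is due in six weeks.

I'd use genomic qPCR to show the disrupted allele in the sorted cells, supported by RT-qPCR. Skip the confocal, because CFTR is scarce in macrophages, antibodies are unreliable at that level, and lung macrophages are very autofluorescent.

Get the allele map and order assays now. Ask whether the mice are gut-corrected with FABP-hCFTR, because lung macrophages can express this human transgene while testing as knockouts in mouse assays. If so, add a human CFTR assay in week one. If it's positive, report the expression, and use transgene-free mice for any claim of CFTR loss.

Sort four or five mice per genotype straight into lysis buffer for a low-input DNA/RNA kit. Measure the deleted region, or the intact insertion site, against a reference such as Tfrc. For a conditional knockout, this also gives deletion efficiency.

For RNA, treat with DNase and use a junction-spanning TaqMan assay that requires the targeted exon, since other regions can persist in mutant transcripts. Include no-RT controls, two reference genes and wild-type intestine as a positive control (gut-corrected intestine for the human assay).

Pilot on wild-type macrophages in week one. If Ct values are around 35 or higher, pool two or three animals and try 10 to 14 cycles of targeted preamplification. If wild-type detection stays patchy, a blank knockout means little, so rely on the DNA result and the allele's published validation, provided there is no rescue transgene.

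Should the reviewer insist on function, book a collaborator for patch clamping now. A western on 40,000 cells is unlikely to work.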